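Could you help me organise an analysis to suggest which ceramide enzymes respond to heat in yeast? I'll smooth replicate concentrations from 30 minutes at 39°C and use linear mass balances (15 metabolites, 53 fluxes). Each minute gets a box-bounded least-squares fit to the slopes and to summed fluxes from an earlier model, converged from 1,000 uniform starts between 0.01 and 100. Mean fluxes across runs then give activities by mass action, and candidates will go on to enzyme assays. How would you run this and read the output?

A yeast cell moved to 39°C experiences faster catalysis as it warms, followed by signalling and changes in enzyme abundance. Its lipids keep turning over during harvesting, so rapid quenching matters, and smoothing should preserve early transients.

Averaging many solutions might seem to produce fluxes that fit poorly. Here, however, linear balances and box bounds make the least-squares problem convex. Every converged run reaches the same minimum, and their mean is also feasible and optimal, so averaging costs nothing in fit.

Equal fit does not mean uniqueness. Fifteen balances leave at least 38 free directions before the summed fluxes constrain them, so some means will partly reflect the starts and bounds. This matters for a candidate only if that freedom could erase its trend.

The analysis can proceed as a screen. Fit each minute, check residuals, average the fluxes, and divide by the mass-action substrate terms. Plot activities relative to their initial values, and favour changes that exceed general thermal acceleration and persist across runs, altered bounds and smoothing choices. Treat these as candidates conditional on the earlier model, and assay them in rapidly harvested cells at the predicted peak times, alongside unheated controls at a common assay temperature.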